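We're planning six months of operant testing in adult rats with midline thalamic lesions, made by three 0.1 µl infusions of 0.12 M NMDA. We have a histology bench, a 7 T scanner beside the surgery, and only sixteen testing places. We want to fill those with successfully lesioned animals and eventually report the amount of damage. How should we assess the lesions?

You need to assess one injury at two very different ages. Much of what makes damage visible is the tissue's reaction, which flares and then fades, so a good detector can be a poor ruler. Early swelling probably enlarges the lesion's image, while receding gliosis probably shrinks its appearance in a general cell stain. You could report either far too much damage or far too little.

For selection, acquire T2-weighted turbo-RARE images at one hour, with TR 2000 ms, effective TE 48 ms and 0.3 mm slices. Successful infusions should already be at their brightest extent, with little signal from failures or vehicle. Don't report that volume as damage, since it averages about fivefold too large. These patterns haven't held in every lab, so set your cutoff from pilot scans, vehicle controls and histology.

For final size, choose NeuN. Low-magnification cresyl violet can capture only half as much, and still less by six months. Trace every fourth 40 µm section, multiply summed area by 0.16 mm, and sample more densely if the coefficient of error exceeds 7%.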